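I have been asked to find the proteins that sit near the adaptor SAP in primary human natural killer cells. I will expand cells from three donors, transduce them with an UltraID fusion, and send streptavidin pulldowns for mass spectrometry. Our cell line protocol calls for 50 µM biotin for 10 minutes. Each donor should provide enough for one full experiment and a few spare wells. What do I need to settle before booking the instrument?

Above all, I need to choose the biotin dose and time in these cells before committing a whole donor. The 10-minute pulse works in the FLYRD18 line but gives no clear labeling in expanded primary human T cells. There, 500 µM for 16 hours works with the bait ZFP36L1. That recipe isn't established for NK cells or SAP, so I should check for the same trouble here. Competition for biotin from the cells' own carboxylases might explain it, as might scarce ligase or slow uptake, but my pilot would be the same in each case.

1. I will confirm that the fusion is expressed. If it is absent, I will repair the construct or transduction, since biotin cannot stand in for enzyme.
2. I will make UltraID-GFP as my control, which gives more specific bands than free UltraID in T cells.
3. I will keep biotin in the growth medium. About 50 nM is workable for T cells, though it may cause background labeling.
4. I will use the spare wells to test 50 and 500 µM biotin, each for 10 minutes, 2 hours and 16 hours at 37°C. Alongside go untransduced cells and transduced cells given solvent alone. I will match the DMSO and stagger the additions so that everything is harvested in the same activation state.
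5. I will measure viability and run a streptavidin blot, including a cell line carrying my construct and given the usual pulse.
6. If nothing labels, I will go back over expression, the construct and detection.

The blot will tell me which conditions work, though not why. Overnight labeling would also blur any changes over time, so if those become important I will try separate cultures with windows of 2 to 3 hours, starting at 500 µM.

For now I will budget for 500 µM and 16 hours, then scale up the lowest dose and shortest time that clearly beats both negative controls with viability unchanged.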